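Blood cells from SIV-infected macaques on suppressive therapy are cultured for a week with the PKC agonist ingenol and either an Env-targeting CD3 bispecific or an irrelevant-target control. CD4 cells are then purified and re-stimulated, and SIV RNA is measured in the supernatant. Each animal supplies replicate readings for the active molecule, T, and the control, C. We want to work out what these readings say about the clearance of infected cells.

Add vehicle (V) and agonist-only (A) cultures for every animal. Suppose ingenol leaves a fraction s of the second response, and the bispecific leaves a fraction k of that remainder. With an inert control, C = A = sV and T = ksV. Thus T/C gives k, while A/V reveals s. If ingenol has already depleted or desensitized the targetable cells, k can approach one despite a capable bispecific. Before examining T, flag animals whose A/V drop exceeds replicate variation. Keep them, but call their null results inconclusive. The evidence is limited and human, so let A/V show whether macaques behave similarly.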